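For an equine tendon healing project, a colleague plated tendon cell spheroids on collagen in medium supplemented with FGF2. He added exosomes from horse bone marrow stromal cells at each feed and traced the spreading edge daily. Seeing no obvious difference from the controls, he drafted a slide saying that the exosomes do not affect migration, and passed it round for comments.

The slide goes too far. Tendon cells supply their own exosomes, and together with FGF2 these could mask anything he added. The experiment needed suppression and add-back from the outset.

He should establish a non-toxic GW4869 dose that measurably reduces secretion per cell. He should then compare donor exosomes against plain liposomes, both under continuous inhibitor and under matched DMSO, normalising areas to time zero. If the drug slows spreading and exosomes recover some of it, they can support migration in cells short of their own, even though untreated cells gain nothing visible.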